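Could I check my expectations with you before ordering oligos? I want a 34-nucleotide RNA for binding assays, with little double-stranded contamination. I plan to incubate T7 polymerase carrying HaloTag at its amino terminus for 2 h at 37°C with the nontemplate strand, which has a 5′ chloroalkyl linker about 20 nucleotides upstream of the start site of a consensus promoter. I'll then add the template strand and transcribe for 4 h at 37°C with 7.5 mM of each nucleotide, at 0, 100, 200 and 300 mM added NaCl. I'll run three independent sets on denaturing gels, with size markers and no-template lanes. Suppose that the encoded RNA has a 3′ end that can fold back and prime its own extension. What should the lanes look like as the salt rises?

T7 polymerase makes much of its double-stranded contaminant by rebinding released RNA and extending the folded-back 3′ end. Salt weakens that rebinding, but it also weakens promoter binding. Your tether keeps the promoter at a high local concentration, so initiation should tolerate salt much better than RNA rebinding does.

Could the tag or the covalent link obstruct transcription? They would have to cover the promoter or stop the enzyme rearranging as it escapes. The polymerase tolerates amino-terminal fusions, your attachment lies just beyond the promoter's upstream edge at −17, and a flexible linker with bendable DNA should accommodate such a short run. I don't expect it to change the RNA.

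So with no added NaCl, expect the 34-mer, probably with the usual one- or two-nucleotide additions, beneath a ladder or smear of longer, self-extended products. Those should fade at 100 and 200 mM and be faint or absent at 300 mM. The 34-mer should persist and increasingly dominate, although total yield may drop at the highest salt. The no-template lanes should contain no transcript. I'd order the oligos.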